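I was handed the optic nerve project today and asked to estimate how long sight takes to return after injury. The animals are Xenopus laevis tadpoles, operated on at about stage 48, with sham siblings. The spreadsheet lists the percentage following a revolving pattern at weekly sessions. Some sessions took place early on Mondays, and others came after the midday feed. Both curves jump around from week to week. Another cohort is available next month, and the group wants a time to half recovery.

Each of these percentages arises from two events: a tadpole has to swim in a scorable way, and it then has to go with the pattern. So the spreadsheet holds the scorable fraction multiplied by the fraction of scorable animals following. I want changes in the second quantity, but meals can shift the first, since a full tadpole often rests. A fed session followed by a hungry Monday could look like regeneration. The unstable shams make me suspicious, as their sight should not come and go.

I will check the original sheets for motionless animals and match them to the feeding log. Removing those animals might help me interpret the old sessions, but it could leave too few to date the recovery. The new cohort needs the same 24 hours without food before every session.

The day before each test, I will let injured and sham animals finish eating and move them into clean medium, so nothing remains to filter. They will get no breakfast and no food in the test dishes. I know we feed before and during avoidance training, but that is to support learning, which this measurement does not require.

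I will place three to five animals per 15 cm dish, over triangles moving around the rim at about 18 degrees per second. After 15 minutes I will record clockwise, counterclockwise or other, tallying still animals separately. Then I will reverse the motion, rescore 15 minutes later, average the two fractions, and feed everyone straight away.

The one-day fast is a rule of thumb for animals around stage 48 at 16°C. I should try it on spare tadpoles first, then keep checking health and activity as the cohort grows.

Once the shams score consistently well and both groups are mostly scorable, I can fit the time course. Half recovery will be the point midway between the shams and the chance level of blind swimmers.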